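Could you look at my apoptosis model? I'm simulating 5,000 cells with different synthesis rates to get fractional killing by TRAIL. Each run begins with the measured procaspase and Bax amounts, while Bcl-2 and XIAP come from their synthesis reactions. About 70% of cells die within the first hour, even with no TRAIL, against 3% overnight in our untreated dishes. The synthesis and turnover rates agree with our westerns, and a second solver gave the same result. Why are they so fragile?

Most likely Bcl-2 and XIAP start at zero, so full amounts of Bax and procaspases trigger death before their inhibitors accumulate. Check the first output row.

- If they start near zero, initialise each at that cell's synthesis rate divided by its degradation rate constant. Equilibrate without TRAIL for several half-lives of the slowest protein, initially with death activation off, then confirm survival with it restored.
- If they start correctly and only low-inhibitor cells die, your synthesis distribution may be too broad. Try a lognormal with a CV near 0.25.
- If even the average cell dies after equilibration, check binding units and basal caspase activation.

Aim for about 3% untreated deaths overnight, then add TRAIL to each survivor's own resting state.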